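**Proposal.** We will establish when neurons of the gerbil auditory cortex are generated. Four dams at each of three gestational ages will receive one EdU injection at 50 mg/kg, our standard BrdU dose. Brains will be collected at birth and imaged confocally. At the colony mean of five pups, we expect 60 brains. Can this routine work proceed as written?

**Review.** The dose is borrowed from another compound, while the yield assumes that it does no harm. Exposures taken beyond the conditions in which they were tolerated can destroy the material to be measured. In cell culture, for instance, a concentration of plain bacterial broth that suits one cell line can badly injure another.

The vulnerable material here is the embryo, and losses would leave you short of 60 brains. EdU is more toxic than BrdU. In rats, a single injection above about 25 mg/kg can reduce litter size, probably through damage during later cell divisions, while 10 to 25 mg/kg largely spares litters and still marks neurons well.

Those limits are not established for gerbils, so please add a pilot. Compare 10 and 25 mg/kg with vehicle, examine the labelling, and count live newborns, including zeros for failed litters. Adopt the lowest dose that reads clearly, and only then calculate the number of dams from the treated mean.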